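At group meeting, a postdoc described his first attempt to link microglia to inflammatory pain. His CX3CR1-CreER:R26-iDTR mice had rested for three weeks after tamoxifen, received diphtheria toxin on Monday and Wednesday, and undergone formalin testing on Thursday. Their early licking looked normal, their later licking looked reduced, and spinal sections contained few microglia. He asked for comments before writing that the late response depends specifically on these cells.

That claim goes beyond his experiment. Resting the mice spares blood monocytes and skin macrophages, but resident macrophages in the dorsal root ganglia still succumb to the toxin. They can contribute to pain and were probably missing on Thursday, so he may be overstating the role of microglia by an unknown amount. The normal early phase offers no reassurance, because depleting macrophages with clodronate can also reduce the late phase alone.

He should keep the Monday and Wednesday doses in a new cohort, then give formalin and score behaviour on Saturday. At that point, three days after dosing, the ganglia should have refilled while the dorsal horn is still largely empty of microglia.

The support for this narrow window is slim, so he needs tissue from those very animals. He should count Iba1-positive cells in dorsal horn and lumbar ganglia, and F4/80-positive cells in paw skin. Only the spinal count should fall below that of toxin-treated controls. His report should also acknowledge that brain microglia are lost and that replacement macrophages may not function normally.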